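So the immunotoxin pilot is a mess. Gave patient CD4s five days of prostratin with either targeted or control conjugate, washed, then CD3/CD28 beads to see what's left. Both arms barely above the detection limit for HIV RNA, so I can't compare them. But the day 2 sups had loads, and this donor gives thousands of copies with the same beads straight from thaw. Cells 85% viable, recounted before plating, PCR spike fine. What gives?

Most likely the prostratin itself lowered the second response in both arms, probably by leaving the cells refractory to the beads. Prolonged exposure downregulates PKC, which CD3/CD28 signalling depends on, so cells can look healthy and still barely respond. Your day 2 RNA shows that the first induction worked, but the final readout can't yet tell you anything about killing.

The next possibility is that the first round used up the readily inducible proviruses, with the producing cells dying or going quiet in both arms. They're far too rare to dent overall viability. Less likely, both conjugates are inhibiting protein synthesis nonspecifically, which a viability dye can miss.

To separate these, culture cells for five days with vehicle, prostratin alone, or prostratin plus control conjugate. Wash, then add beads either immediately or after a three day rest. Measure secreted IL-2 at 24 hours and HIV RNA at your usual harvest, with no-bead wells for comparison. Don't rely on CD69, since prostratin itself raises it. You can do the IL-2 part on healthy donor cells first to spare your patient vials.

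If IL-2 and RNA are both low and recover with rest, it's refractoriness. Cut prostratin to an 18 to 24 hour pulse, leave the conjugate on through about day 3 or 4, and rest before restimulating. If IL-2 is normal but RNA stays low, the inducible pool is probably spent, so try a shorter or weaker first stimulus. If only the conjugate wells fail, titrate the toxin down. If even vehicle cells fail, look at your culture conditions and the beads.

For the repeat, keep antiretrovirals in throughout and aim for at least four to six wells of a million cells per arm. Include vehicle and prostratin-only arms for every donor, since the agonist's own effect can differ between people. Where it lowers RNA beyond replicate noise, keep the donor in your analysis but treat a null between conjugates as inconclusive. Should restimulation stay poor, use first-round virus production and cell-associated RNA instead, though these won't distinguish killing from suppressed production. If you saved the day 5 sups, compare the arms now, because lower accumulation after day 2 with the targeted conjugate would be a useful hint from this pilot.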